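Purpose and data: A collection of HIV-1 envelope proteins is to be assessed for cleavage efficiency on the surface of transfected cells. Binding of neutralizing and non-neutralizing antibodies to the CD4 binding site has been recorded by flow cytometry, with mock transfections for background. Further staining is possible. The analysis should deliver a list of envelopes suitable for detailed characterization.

A quick list based on neutralizing over non-neutralizing binding could label cleaved, abundant envelopes as failures. Where a glycan screens the CD4 binding site, both antibodies may barely stain, although one still neutralizes. How often this happens is unknown, so we will trust that quotient only where the neutralizing antibody stains strongly.

Surface abundance will instead come from 2G12 and PGT121, which bind elsewhere. After titration and background subtraction, PGT151, PGT145, F105, b6 and 39F signals will each be divided by the background-subtracted signal of a marker that the envelope binds. Reference envelopes of known cleavage, treated identically, will fix the decision limits.

An envelope makes the list when PGT151 is high and the three non-neutralizing antibodies are low, with PGT145 as supporting evidence. High non-neutralizing binding removes it. Expression without either kind of binding leaves its status open.

Listed and open cases will be compared with matched cleavage-defective mutants, which should expose non-neutralizing epitopes at similar abundance. The final call requires gp120 with little gp160 after cleavage-independent immunoprecipitation from plasma membranes, alongside an uncleaved reference.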